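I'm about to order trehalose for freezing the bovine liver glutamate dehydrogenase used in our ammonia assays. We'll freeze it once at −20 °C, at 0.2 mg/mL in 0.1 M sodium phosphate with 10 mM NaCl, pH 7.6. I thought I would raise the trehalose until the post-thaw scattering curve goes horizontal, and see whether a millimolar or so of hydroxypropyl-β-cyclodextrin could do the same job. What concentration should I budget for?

Titrating until the curve goes horizontal is the usual shortcut, but it only finds the dose at which aggregates stop growing. Your enzyme can already be almost entirely in micron-sized clumps by then. Expect just that from 1 mM cyclodextrin, which gives a flat curve and little or no protection. Such small doses help some proteins, but yours needs 75 mM.

Under your conditions, trehalose prevents precipitation at 200 mM, and sorbitol does so at 50 mM, should you want to use less material.

To record recovery for the batch, hold back some of the finished mixture unfrozen. Ultracentrifuge it alongside a thawed aliquot and read both supernatants at 280 nm. One minus the ratio of thawed to unfrozen absorbance is the share precipitated. Use that figure for any comparison of doses, with an additive-free tube to show the unprotected loss. Check the recovered enzyme's activity in your ammonia assay and its size by sedimentation velocity, since dissolved protein can still be damaged.

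Order enough trehalose to make the whole batch 200 mM.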